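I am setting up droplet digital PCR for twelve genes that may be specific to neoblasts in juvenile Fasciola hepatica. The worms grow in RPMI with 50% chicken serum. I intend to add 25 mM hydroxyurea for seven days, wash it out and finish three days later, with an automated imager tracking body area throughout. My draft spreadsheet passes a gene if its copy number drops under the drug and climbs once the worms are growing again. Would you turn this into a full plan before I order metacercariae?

A hasty result from that spreadsheet could fail your real neoblast genes and pass general growth genes. Three days after this exposure, expect body area to be up by about a fifth while EdU-positive nuclei remain near a seventh of the untreated number. Your imager would suggest recovery when a neoblast transcript should still be low.

1. Run treated and age-matched untreated cultures, and harvest both on days 7 and 10. Renew the hydroxyurea daily, since it is unstable in solution.

2. At each harvest, give separate worms a final 24-hour EdU pulse, timed identically across groups. Continuous labelling also marks descendants, so it cannot isolate current proliferation.

3. Add nanos and argonaute to your panel. Normalise copy numbers for input, then divide each treated value by the untreated value for that day. Do likewise for EdU counts. Use the markers to judge how far a candidate should drop, because mRNA need not fall in proportion to labelled nuclei.

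4. Rewrite the pass rule, which is the change that matters most. Pass genes that drop with the markers and stay down while the markers and EdU stay down. A gene that climbs alone more likely follows growth or relief from drug stress. If labelling does return in your cultures, true candidates should return with it.

5. If you want rebound as a criterion, first pilot lower doses, shorter exposures and longer washouts. Take the mildest treatment that suppresses labelling, and verify that labelling comes back. Growth slows from about 10 mM, but that dose is not known to be reversible.

6. Check passing genes without the drug. A week without serum should cut labelled nuclei to roughly a fifth and lower neoblast transcripts. Then confirm specificity by in situ co-localisation.

The evidence covers only one regimen and a short washout, and the transcript behaviour is inferred from cell counts. Your own EdU and marker readings will test it, and persistently low values would not prove permanent cell loss.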